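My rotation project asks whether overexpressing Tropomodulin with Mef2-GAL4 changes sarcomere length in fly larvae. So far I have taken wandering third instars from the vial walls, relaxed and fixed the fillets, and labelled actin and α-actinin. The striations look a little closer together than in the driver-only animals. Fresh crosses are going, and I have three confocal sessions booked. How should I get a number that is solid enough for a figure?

Most people would measure some third instars of each genotype and compare the two means. Yet animals in that instar vary in size, and sarcomeres lengthen with growth. If your overexpressing larvae are smaller, their striations could look tighter for that reason alone. The essential precaution is to compare one muscle over one range of fibre lengths.

Start at the vials by choosing larvae of similar size. Keep Tubby animals, including TM6B siblings, out of the experiment, as their sarcomeres and filaments are already shortened. Pin everyone the same way, because pulling a fillet lengthens fibres and sarcomeres together.

Spend the first session on a pilot. Image VL3 from one attachment to the other, and graph sarcomere length against fibre length separately for each genotype. This correlation has mixed support from other groups, so see whether your stocks show it. The expected error is:

bias ≈ slope × difference in mean fibre length

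Compare that with a real genetic effect, which may be just 1–1.5 µm.

Next, write down the fibre lengths you will accept. A range of 400–500 µm is a workable start, though not a proven optimum, so move it to where both genotypes are represented. If they scarcely overlap, collect closer-sized animals.

Use the remaining sessions for the comparison, dissecting more larvae than you need. Calculate one mean per larva from accepted fibres and report the number rejected. Make sure the accepted fibre lengths are similar between groups, then fit `sarcomere_length ~ genotype + fibre_length + batch` and test for genotype-specific slopes.

If the gap closes, size may explain it. However, matching could also conceal hypercontraction, so if overexpression itself alters fibre length, give both analyses and compare body mass.

If the gap persists, stain myosin to see whether the A-band changes, and measure crawling, since less active muscle can acquire longer sarcomeres. Finding more sarcomeres in equally long fibres would only restate your result.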